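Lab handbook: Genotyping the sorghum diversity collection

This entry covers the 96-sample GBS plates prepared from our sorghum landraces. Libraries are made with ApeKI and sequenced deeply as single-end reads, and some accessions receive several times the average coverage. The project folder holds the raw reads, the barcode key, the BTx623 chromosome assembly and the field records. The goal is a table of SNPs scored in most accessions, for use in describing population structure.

GBS reads start at restriction sites, so a given locus yields nearly the same tag in every plant that carries it. Without a genome, those tags must be matched across samples by similarity. That is where cstacks can silently lose shared loci, especially deep ones, and where it pays to recluster labelled consensus sequences with `ustacks -m 1`, filter by presence and collapse tags at 98% identity.

This project has a chromosome assembly of the same species. Mapping position identifies each locus, and no catalog is merged, so use the ordinary alignment workflow.

1. Demultiplex the reads and trim adapters and poor-quality ends. Short fragments read through into adapter, which interferes with alignment.
2. Align each accession to BTx623 with Bowtie 2, adding a read group that names the sample. Both alleles of a locus normally reach the same position, where their differences can be seen.
3. Sort and index the alignments, and inspect mapping rates. An unusually low rate may indicate contamination or a mislabelled sample.
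4. Exclude ambiguously mapped reads, because reads from different repeat copies create false variants.
5. Skip duplicate removal based on coordinates. Independent molecules share the same cut site, so this would discard real coverage.
6. Call SNPs jointly with GATK, so that an accession matching the reference can be distinguished from one with no data.
7. Set genotypes with fewer than about eight reads to missing. At lower depth, one allele of a heterozygote is easily overlooked.
8. Keep sites that meet the project's call-rate threshold, and examine any with excess heterozygosity. Sorghum mostly self-pollinates, so such sites often reflect paralogs mapping together.
9. Export the filtered table for the structure analysis, and record software versions and settings so that later plates are treated identically.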